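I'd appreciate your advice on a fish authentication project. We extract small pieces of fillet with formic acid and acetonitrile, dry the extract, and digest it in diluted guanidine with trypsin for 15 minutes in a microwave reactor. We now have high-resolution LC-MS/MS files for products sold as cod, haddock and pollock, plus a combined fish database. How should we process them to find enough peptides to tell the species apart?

Short, hot digests in guanidine can leave the bulk of their peptides with multiple trypsin sites intact. A routine search stops at two missed cleavages, so good spectra from longer peptides, possibly including your species markers, simply remain unassigned.

Start by looking at what the instrument actually selected. For every fragmentation event, subtract 1.0073 from the precursor m/z and multiply by its charge. If nearly all masses lie under 3,000 Da, two missed cleavages may be enough. If something like half lie above it, you have good reason to allow more.

In that case, search with five, admit peptides up to about 6,000 Da, and relax the length and charge restrictions accordingly. With bacterial extracts, a two- to threefold increase in peptides is a reasonable expectation. Fish muscle may behave differently, so repeat representative files at four, three and two, always at 1% FDR. Test six or more if five clearly beats four, then fix the whole project at the point where returns flatten.

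Finally, examine the recovered peptides for internal uncut sites and good separation from decoys. Protein counts may grow much less.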